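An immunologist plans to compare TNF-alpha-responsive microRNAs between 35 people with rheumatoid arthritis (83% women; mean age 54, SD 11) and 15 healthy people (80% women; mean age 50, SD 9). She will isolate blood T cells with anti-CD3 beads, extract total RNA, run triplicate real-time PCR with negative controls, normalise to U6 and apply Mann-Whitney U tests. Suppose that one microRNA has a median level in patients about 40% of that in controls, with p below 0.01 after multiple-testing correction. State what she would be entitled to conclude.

She could conclude that this microRNA, relative to U6, is lower in blood T cells from people with rheumatoid arthritis, by about 60% at the median, and that chance is an unlikely explanation.

The Mann-Whitney test suits these independent groups, and the result survives correction for multiple testing. Although the test does not adjust for age or sex, the groups differ by only three percentage points in sex and four years in mean age, with widely overlapping ages. Expression would have to fall roughly tenfold per decade for age to explain the gap, which is implausible. The association therefore stands, though it does not establish that the reduction causes disease.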